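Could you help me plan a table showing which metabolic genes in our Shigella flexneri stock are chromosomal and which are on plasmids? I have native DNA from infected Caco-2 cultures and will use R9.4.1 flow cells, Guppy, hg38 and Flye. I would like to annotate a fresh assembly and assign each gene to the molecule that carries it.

Most people would assemble whatever fails to match hg38, but that would corrupt your table. Human repeats emerge as false plasmids, and the chromosome becomes entangled with the largest real one.

Have Guppy's all-context model call 6-methyladenine, preserving the tags. After removing human alignments, give Flye only reads with that modification at one or more recognition sites for Dam, a methyltransferase present in Shigella and absent from mammals. This recovers the chromosome and genuine plasmids without a bacterial reference. The chromosome may span a few contigs, so count genes on any of those as chromosomal.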